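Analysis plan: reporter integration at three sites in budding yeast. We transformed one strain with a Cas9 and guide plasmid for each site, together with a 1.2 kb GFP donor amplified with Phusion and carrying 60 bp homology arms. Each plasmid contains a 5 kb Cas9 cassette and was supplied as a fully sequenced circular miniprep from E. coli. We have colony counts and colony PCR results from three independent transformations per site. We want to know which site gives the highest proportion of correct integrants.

The Cas9 cassette entered the cells as part of a finished, sequenced plasmid. Its length would be a concern if yeast had to build that plasmid from PCR products. Amplicons above about 3–4 kb can lack their terminal overlaps while appearing full length on a gel, and the backbone can then close without them, giving colonies that have no Cas9. That situation calls for re-amplifying each piece with short primers at its outermost bases. Here there is no plasmid to assemble, and the only amplicon is a short donor, so neither end testing nor a new polymerase is needed.

The analysis will proceed as usual.

1. Score a colony as correct when both genomic junctions give the expected products.
2. Repeat reactions whose controls failed, and report unresolved colonies separately.
3. For each transformation, divide correct colonies by all colonies scored.
4. Report the three proportions and their mean for each site, treating the transformation as the replicate.
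5. Prefer one site only if its advantage is clear against the variation between replicates.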